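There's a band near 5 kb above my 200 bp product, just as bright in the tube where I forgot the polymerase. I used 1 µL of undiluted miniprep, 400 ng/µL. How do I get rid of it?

Use much less template, because that band is almost certainly your plasmid. It appears without polymerase, so it wasn't made in the PCR, and 400 ng is plenty to see on a gel even when you load only part of the reaction. Uncut plasmid is mostly supercoiled, so it needn't run at its true size.

Dilute the miniprep 1:1,000 and use 1 µL, which gives 0.4 ng per reaction. Two steps are easiest: 1 µL into 99 µL of water or 10 mM Tris, then 10 µL of that into 90 µL. Keep your other conditions and run 25 to 30 cycles. You should get plenty of 200 bp product, with the template too faint to see. If you want confirmation, run a lane of miniprep alone, matching the amount that was in your original lane, and it should line up with the upper band.

You needn't repeat the PCR if you just wanted to see whether the product is there. To recover clean product from the existing reaction, run it on a 1.5 to 2% gel and cut out the 200 bp band. An ordinary PCR cleanup column won't separate them, because it binds both.

If the fragment is for cloning, remember that even invisible amounts of plasmid can give background colonies, particularly when it shares a resistance marker with your destination vector. Add 10 to 20 units of DpnI directly to a 50 µL PCR, incubate for an hour at 37 °C, and then clean up. It cuts the methylated plasmid from standard E. coli strains and leaves the PCR product alone. With your current 400 ng reaction, gel purify after the digest, since the plasmid fragments would otherwise come through the cleanup too.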